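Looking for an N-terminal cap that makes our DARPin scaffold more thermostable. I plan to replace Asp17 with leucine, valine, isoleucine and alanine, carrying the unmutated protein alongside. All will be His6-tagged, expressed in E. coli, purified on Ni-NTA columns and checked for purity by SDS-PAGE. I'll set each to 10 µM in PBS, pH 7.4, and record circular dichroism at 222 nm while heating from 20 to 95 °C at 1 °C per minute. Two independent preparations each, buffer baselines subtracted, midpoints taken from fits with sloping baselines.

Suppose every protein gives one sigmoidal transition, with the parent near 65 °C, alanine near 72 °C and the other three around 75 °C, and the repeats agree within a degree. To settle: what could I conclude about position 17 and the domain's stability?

The shifts of about 7 °C for alanine and 10 °C for the others far exceed the one-degree spread between preparations. Could the hydrophobic replacements be making oligomers, with contacts between molecules raising the midpoint? SDS-PAGE would not reveal that, but DARPins are typically very soluble monomers, 10 µM is only roughly 0.15 mg/mL, and one changed side chain is unlikely to create a tight interface. Four different residues, including small alanine, would all have to do so. Aggregation on heating also tends to lower an apparent midpoint by trapping unfolded protein. Relief of an unfavourable aspartate where the cap packs against the first repeat explains the pattern much more simply.

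Asp17 therefore limits the thermal stability of this scaffold. Most of the gain comes from replacing the aspartate, and the further 3 °C is consistent with better hydrophobic packing. Leucine, valine and isoleucine cannot be ranked from these data. Any of the three gives an improved N-terminal cap, raising the domain's melting temperature by about 10 °C in PBS.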